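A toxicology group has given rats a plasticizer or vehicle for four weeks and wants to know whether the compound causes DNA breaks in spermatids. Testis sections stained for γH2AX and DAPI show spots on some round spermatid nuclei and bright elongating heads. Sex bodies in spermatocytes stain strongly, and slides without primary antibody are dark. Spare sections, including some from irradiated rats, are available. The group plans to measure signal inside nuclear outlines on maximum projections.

**1. What could mislead the group despite its controls?**

Anti-γH2AX may cross-react with the developing acrosome, which sits close enough to fall inside a nuclear outline. Altered staging or acrosome shape could then mimic or hide toxicity. The suggestion comes from an unconfirmed mouse observation, and other labs saw no such signal in round spermatids, so it needs checking in these rats. Leaving out the primary removes cross-reactive staining too, while sex bodies prove only that the intended target is recognized.

**2. How should the sections be scored?**

First, stain for γH2AX and DAPI together with peanut agglutinin at about 5 µg/mL. Use well-separated fluorophores, sequential acquisition and single-stain controls. Collect confocal planes about 0.3 µm apart, and inspect them individually and in orthogonal views, since projections merge acrosome and chromatin.

The deciding step is to survey every stage in normal testis for γH2AX that follows the acrosomal granule, cap or ridge. Where it does, score the DAPI mask minus the acrosome mask, dilated by the measured optical blur, which is greater axially. At other stages, score the entire nucleus.

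Call a round spermatid positive only when a focus lies in that region. Start at twice nucleoplasmic background across two planes, and calibrate on untreated and irradiated tissue. List cells with inseparable signals as unscorable. For elongating spermatids, measure mean background-subtracted intensity in the region and compare matched steps, because normal chromatin remodeling produces real γH2AX.

**3. What would make a treatment effect believable?**

The masking settings need local validation. If a mask was used, calculate each rat's result without it, with it and with a wider margin, and report excluded volume and unscorable cells by group. An effect that vanishes on masking may be acrosomal. Masked or not, a remaining effect needs an independent γH2AX antibody and TUNEL or comet. If H2AX-null tissue is obtainable, any staining there is nonspecific.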